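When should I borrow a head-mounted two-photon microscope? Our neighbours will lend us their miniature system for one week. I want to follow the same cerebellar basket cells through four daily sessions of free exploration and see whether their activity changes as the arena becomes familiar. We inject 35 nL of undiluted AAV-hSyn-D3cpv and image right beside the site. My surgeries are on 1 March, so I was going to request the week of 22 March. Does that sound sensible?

Ask for 4–10 March. These interneurons are bright by days 3–4, but may remain usable only until about day 6. Their axons then bead and they die, whichever microscope you use, so by 22 March your cells could be gone.

With veterinary approval, give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus. That extends the window to about day 12. Counting injection as day 0, finish by day 10, or day 5 without mannitol.

The latest start is deadline − (sessions − 1) × spacing, so yours is 10 − 3 × 1 = day 7. Record on days 6–9 to leave a spare day. Fit the headplate in an earlier surgery and finish dummy-microscope training before injecting. Allow three days of recovery, then map cells.

The evidence for these timings is thin, so pilot your batch on a bench microscope. Take stacks every two to three days from day 3, and set your deadline two to three days before any beading, swelling or cell loss. Repeat the stacks at each session and three days after the last.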